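How could blocking a current produce the opposite of losing it? In mouse heart cells, late sodium current prolongs each electrical beat. Ranolazine inhibits that current, yet extends the beat further, probably by touching other currents that remain unidentified. Trust the label, and you would get the current's role backwards.

Neurons offer another example. Shut their N-type calcium channels, and dendritic calcium can climb, because partner potassium channels no longer cut the voltage spike short. With those partners blocked beforehand, the same drug lowers calcium. In both tissues, the response contains more than the loss of the target.

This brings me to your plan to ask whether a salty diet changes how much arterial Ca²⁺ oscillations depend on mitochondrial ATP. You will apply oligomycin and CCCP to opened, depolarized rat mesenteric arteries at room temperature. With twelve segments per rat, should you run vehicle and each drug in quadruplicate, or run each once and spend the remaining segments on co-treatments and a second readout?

Repetition would sharpen your estimate without revealing what it contains. Like ranolazine, oligomycin has consequences beyond its label, and as in the dendrite, they arise through a partner. The respiratory chain backs up behind the blocked synthase and can release reactive oxygen species (ROS). Here the extra effect deepens the inhibition, so a dietary difference in oxidant handling could pass for one in ATP dependence.

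Take the second option. Oligomycin can suppress oscillations through ROS and so merely resemble CCCP, although results elsewhere are inconsistent and you must check in each diet. Use six segments for vehicle and the two drugs at 1 µM, with and without 10 µM MitoTEMPO to scavenge mitochondrial oxidants. Use the other six for total ROS and superoxide under matching conditions. Then compare each drug's inhibition with and without antioxidant, counting rats as replicates, before you mention ATP.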